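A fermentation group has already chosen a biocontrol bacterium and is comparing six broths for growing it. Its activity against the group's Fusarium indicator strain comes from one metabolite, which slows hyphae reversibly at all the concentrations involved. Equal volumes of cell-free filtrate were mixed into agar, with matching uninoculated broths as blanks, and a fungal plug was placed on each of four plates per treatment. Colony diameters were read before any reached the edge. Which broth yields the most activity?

Start with how a diameter arises. A plug of width p, whose margin advances at a roughly steady rate r for time t, gives a colony of diameter p + 2rt. Subtracting the plug leaves a quantity proportional to the growth rate.

This reasoning breaks down when different antagonists are compared and some kill the mycelium after it has spread. Equal diameters can then belong to living and dead colonies, and selection requires measuring regrowth on fresh medium as well.

In this experiment, every filtrate contains the same reversibly acting metabolite. The treatments differ only in how much they slow the fungus, so there is no hidden killing for a transfer to uncover. The ordinary calculation applies.

Let C be the diameter on the matching blank and T the diameter on filtrate, each with the plug subtracted. Because time is the same for both, T/C is the ratio of their growth rates, and percent inhibition is 100 × (C − T)/C. Average the four plates and choose the broth with the highest value, treating differences within replicate scatter as ties.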